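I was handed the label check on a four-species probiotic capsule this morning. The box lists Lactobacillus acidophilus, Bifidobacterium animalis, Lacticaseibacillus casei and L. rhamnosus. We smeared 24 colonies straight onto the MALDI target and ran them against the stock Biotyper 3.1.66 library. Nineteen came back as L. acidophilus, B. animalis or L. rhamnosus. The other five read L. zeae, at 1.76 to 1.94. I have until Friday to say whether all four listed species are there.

I could easily count those five as the missing L. casei, since it is closely related and has only one reference spectrum. But in this setup, L. zeae at 1.7–2.0 most likely means L. rhamnosus. Having thirteen references does not guarantee that it matches itself.

I'll start with L. rhamnosus PCR, using primers that exclude L. zeae and L. casei. Those two and L. paracasei will be my negative controls, with known L. rhamnosus as the positive. The evidence for this pattern is limited, so I'll rename nothing until an independent assay agrees. L. casei remains unverified.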